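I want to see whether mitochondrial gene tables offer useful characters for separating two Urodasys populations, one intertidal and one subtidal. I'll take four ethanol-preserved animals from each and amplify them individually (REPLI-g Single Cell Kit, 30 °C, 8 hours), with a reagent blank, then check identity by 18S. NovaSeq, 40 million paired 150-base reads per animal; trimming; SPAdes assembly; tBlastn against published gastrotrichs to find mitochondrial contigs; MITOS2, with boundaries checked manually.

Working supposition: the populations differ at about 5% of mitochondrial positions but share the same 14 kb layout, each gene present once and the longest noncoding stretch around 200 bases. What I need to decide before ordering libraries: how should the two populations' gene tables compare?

Let's start with how much sequence we have. Forty million read pairs give about 12 Gb per animal. If, as a rough guess, 0.1% to 1% is mitochondrial, we cover 14 kb about 850 to 8,500 times. Whole-genome amplification is uneven, but even a twentyfold dip at the lower figure leaves about fortyfold coverage. Losing a gene through dropout is therefore unlikely with reasonably preserved animals, and we may even want to subsample for SPAdes.

Could assembly give us a false extra gene copy? Short reads struggle mainly when repeats exceed the library insert. Our genes are single-copy and the longest noncoding stretch is about 200 bases, against typical inserts of roughly 350, so pairs should bridge it. Amplification does make chimeras, but any one false junction would have to rival the true junction's depth, and then recur in separately amplified animals to resemble a population character. That is very unlikely. A circular contig can also repeat a little sequence at its ends, which we trim before annotation.

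Now we set the 5% divergence against what annotation can tolerate. It amounts to about 700 differences, which never meet in one assembly because each animal is handled separately. That is too little to hide protein genes from tBlastn in just one population. MITOS2 might miss a marginal tRNA or shift a boundary, but aligning the populations during the manual check should resolve that.

So we should expect matching gene tables, with the same genes, once each, in the same order and orientation, and at most small differences in lengths, spacers or start and stop codons. Under this supposition, gene content and order will not separate the populations. The libraries are worth ordering if we want the roughly 700 nucleotide differences, which should separate them clearly.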